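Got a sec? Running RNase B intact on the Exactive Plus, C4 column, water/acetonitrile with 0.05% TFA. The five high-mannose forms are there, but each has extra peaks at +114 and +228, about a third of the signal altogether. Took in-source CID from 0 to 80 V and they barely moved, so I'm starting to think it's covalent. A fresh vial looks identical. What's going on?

These are almost certainly TFA adducts, at 114 Da each. On an Exactive Plus, even maximum in-source CID can leave them intact, so surviving 80 V doesn't make them covalent. The same ladder on all five glycoforms, from two vials, fits the mobile phase well.

If you have the HCD cell, turn on All Ion Fragmentation (AIF) at its minimum, 10 eV, and rerun the same vial. That gentle activation can strip most of the TFA and return the signal to the parent peaks, probably because the nitrogen-filled cell transfers energy more effectively. Proteins differ, so compare runs with it on and off. If Man5 to Man9 shift toward the smaller forms, you may be fragmenting the glycans.

For a quick check, look at the raw spectrum, where TFA adducts should be heaviest on the lowest charge states. A covalent modification would make up a similar fraction of each. If AIF isn't available or enough, rerun with 0.1% formic acid in both solvents, using fresh bottles and flushing the lines and column for about 30 minutes first. Start near 5% acetonitrile, because RNase B elutes early and will be less retained without TFA. The adducts should drop sharply and the signal should rise, although residual TFA can linger, especially in the column.

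If the peak gets too broad, warm the column to about 60 °C, provided it's rated for that. You could also replace the TFA entirely with 0.05 to 0.1% difluoroacetic acid, which recovers much of the peak shape. It may leave smaller +96 adducts, which AIF should largely clear.

If you have to keep TFA, cutting it to 0.02% with 0.1% formic acid helps signal, but expect adducts to remain. You can also raise the capillary temperature in steps toward 325 to 350 °C, again watching the glycoform ratios. For existing data, sum each glycoform with its adducts, and keep the deconvolution tight enough to distinguish the 114 Da steps from the 162 Da mannose steps.

Should the peaks persist in formic acid, desalt some protein and infuse it through clean tubing. Only if they survive that would I pursue a covalent change, starting with whether the sample ever met iodoacetamide, since two additions also give +114.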